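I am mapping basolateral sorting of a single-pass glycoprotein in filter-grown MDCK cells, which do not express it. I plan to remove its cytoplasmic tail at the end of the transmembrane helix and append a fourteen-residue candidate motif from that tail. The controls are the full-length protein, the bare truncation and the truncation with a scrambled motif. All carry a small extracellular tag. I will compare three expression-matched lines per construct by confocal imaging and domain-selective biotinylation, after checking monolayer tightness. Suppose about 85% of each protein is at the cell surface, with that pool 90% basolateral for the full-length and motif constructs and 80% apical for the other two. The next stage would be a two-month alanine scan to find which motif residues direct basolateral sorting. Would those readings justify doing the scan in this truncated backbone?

Cutting a protein off at the end of its transmembrane helix removes the charged residues that help anchor it, and the product can be held in the endoplasmic reticulum. You would then be measuring the polarity of a small, possibly unrepresentative fraction that escaped. With about 85% of every construct at the surface, though, your truncations show no such difficulty. Matching expression across three lines also makes it unlikely that the differences come from one odd clone or from saturated sorting machinery.

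Could something other than the motif be making the protein basolateral? These cells have no endogenous copy to pair with it and lend it a tail. The tag and ectodomain are shared with the apical constructs. Added length or net charge might matter, but the scrambled version has both and behaves like the bare truncation. Biotin leaking across the monolayer would tend to blur the two domains, and you have the tightness check and confocal images to speak against that. The difference therefore follows the order of those fourteen residues.

Their new position deserves more thought, because a signal placed against the membrane may be out of reach of its adaptor. Had the motif construct been apical, you could not have distinguished an inactive sequence from an inaccessible one. But it is 90% basolateral, just like the full-length protein, so it works where you have put it, and alanine substitutions will preserve that spacing. The native tail might contain a second signal, which limits any claim that this motif is necessary there. For finding the residues that make the motif work, isolation helps, since a redundant signal would hide their loss.

You would also have a wide range to read, from 90% basolateral down to about 20%, so even partial defects should be visible. I cannot promise that any single substitution will abolish sorting, but I would be confident that this system could detect one that did. On those readings, go ahead with the scan in the truncated backbone.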